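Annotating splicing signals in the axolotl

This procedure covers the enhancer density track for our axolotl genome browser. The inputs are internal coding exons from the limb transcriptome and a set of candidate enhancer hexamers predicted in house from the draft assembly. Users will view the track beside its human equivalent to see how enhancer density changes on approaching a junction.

1. Before scanning, compare the candidates' base composition with coding sequence and verified enhancers. C-rich, A-poor predictions may be artefacts that flatten or invert the track.

2. In both species, fit amino acid frequency against junction distance across codons 2–34. These slopes provide evidence independent of any motifs.

3. Rank-correlate the slopes with each amino acid's codon enrichment in each list. The result should be negative, because enhancers should favour residues common near junctions.

4. If the species' slopes agree but our list has odd composition and a positive correlation, use human hexamers for both, after repeating step 3. If the slopes disagree, borrowing is unjustified.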